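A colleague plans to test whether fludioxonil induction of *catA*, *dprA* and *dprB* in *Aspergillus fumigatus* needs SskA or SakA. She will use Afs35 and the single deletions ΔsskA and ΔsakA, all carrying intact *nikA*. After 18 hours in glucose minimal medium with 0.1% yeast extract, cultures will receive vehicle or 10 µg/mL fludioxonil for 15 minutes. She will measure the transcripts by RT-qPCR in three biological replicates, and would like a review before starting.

The plan is sound. A single high dose is a concern when the deleted gene encodes the sensor NikA. Under these culture conditions, ΔnikA still partly induces these genes at 10 µg/mL, and its dependence shows clearly only at lower doses that activate wild type.

Her deletions, however, remove SskA and SakA, and all her strains retain NikA. In that setting, the transcript response needs both proteins even at 10 µg/mL. The high dose will not conceal the requirement she is testing, so a dilution series is unnecessary for this question.

She can proceed in the usual way.

1. Grow the three strains side by side from equal inocula, starting each biological replicate independently.
2. Divide each culture between drug and an equal volume of vehicle. Stagger the additions so that every sample receives 15 minutes, then harvest and freeze promptly.
3. Extract RNA, remove genomic DNA, and include controls without reverse transcriptase. Measure the three targets and a reference gene that is stable under treatment.
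4. Calculate ΔCt as target Ct minus reference Ct. Within each strain, subtract the vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt), provided amplification is close to fully efficient.
5. Confirm that wild type induces the genes. Compare each mutant with untreated wild type too, so that a shifted baseline is not mistaken for a change in induction.
6. Compare induction between strains on the log scale, showing the individual replicates.

Her conclusion should concern gene expression. Growth needs its own assay, and ΔsskA and ΔsakA are as sensitive to fludioxonil as wild type despite losing this response.

She should run the experiment as written. If wild type induces the genes and a deletion strain does not, she should conclude that induction requires the deleted protein.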